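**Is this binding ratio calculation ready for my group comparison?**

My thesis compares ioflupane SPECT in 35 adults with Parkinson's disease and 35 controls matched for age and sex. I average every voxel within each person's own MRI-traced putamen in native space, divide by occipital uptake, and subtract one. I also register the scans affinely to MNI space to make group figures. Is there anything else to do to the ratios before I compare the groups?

The standard putamen-to-reference ratio has a flaw when it uses a fixed number of hottest voxels after affine normalization. Because striata scale as intracranial volume^0.4, small heads acquire oversized striata and read too high. In that setting, you would multiply the count by the native-to-template determinant raised to 0.6.

You, however, average each person's entire putamen in native space. Your sample already follows their anatomy, and the affine transform touches only your figures. Check the SPECT-to-MRI alignment as usual, then compare the groups using the ratios you have.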